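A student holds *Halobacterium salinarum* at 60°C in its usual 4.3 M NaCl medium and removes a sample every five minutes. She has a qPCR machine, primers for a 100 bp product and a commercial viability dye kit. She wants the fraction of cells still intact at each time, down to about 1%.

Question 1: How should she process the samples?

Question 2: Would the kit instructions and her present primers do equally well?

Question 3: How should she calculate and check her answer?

Answer 1: Convert the cells to spheroplasts before adding propidium monoazide (PMA), and switch to a target of about 580 bp. Resuspend them in 2 M NaCl, 25 mM KCl and 15% sucrose, then give them 5 mM EDTA for 10 minutes. Add 50 µM PMA to half. Both halves get 10 minutes of darkness and 40 minutes of blue light on ice before lysis and qPCR.

Answer 2: They would not. Brine weakens PMA, and the protein S-layer apparently obstructs it. Sucrose lets cells tolerate less salt, while EDTA disaggregates that layer. She can expect dead cells to be delayed by over 10 cycles, but only about 6 without EDTA, or 3 with her short product.

Answer 3: With ΔCt as treated minus untreated Ct, the intact fraction is approximately 2^−(ΔCt − ΔCt of live cells). Live controls should be near zero, and killed controls (70°C, 10 minutes) at least 10. Because the evidence covers one strain and heated survivors may be fragile, she should also plate aliquots before spheroplasting.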